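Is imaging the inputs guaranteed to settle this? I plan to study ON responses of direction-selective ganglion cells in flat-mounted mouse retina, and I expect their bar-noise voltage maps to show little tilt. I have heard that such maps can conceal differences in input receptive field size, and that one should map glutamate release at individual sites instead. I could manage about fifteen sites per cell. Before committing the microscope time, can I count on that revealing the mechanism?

It is the right default, but you need to establish that your recordings can resolve the differences.

The effect itself is clear for ON responses in optimized feedforward ganglion cell models. Input size or surround differences generate selectivity without a distinctive feature in the voltage map, and mapping the inputs reveals them. Center size can give a subthreshold index near 20%, close to kinetics. Summation of overlapping fields may be what hides the differences, or averaged somatic voltage may just be insensitive. Recording inputs gets around both.

In your retina, start with a few cells. Find the preferred direction, then image entry-side and exit-side sites during flashes and bar noise, drawing small regions so that terminals stay separate. Compare the differences in width, surround and kinetics with repeat variability.

For the noise, independent black or white bars 20 µm wide, changing every 20–200 ms, work in simulation. Run them perpendicular to the preferred axis, and include other orientations so that elongation isn't confused with size. Collect data until split-half estimates agree.

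Average from bar onset in 20 ms bins. Take each site's kinetics at its central position and its spatial profile at peak response, then regress each measure on location along the axis, accounting for cell and mouse. If center size alone varies, expect matching full-field flash responses but longer motion responses on the exit side.

Finding a gradient doesn't yet show that it matters. The first thing to try is summing the fitted inputs to predict motion responses withheld from fitting. Score selectivity as ΣR(θ)cos(θ)/ΣR(θ), where R is peak response and θ is measured from the preferred direction. If they match, equalize one property at a time to estimate its share. Matching excitatory fields would leave synaptic weights, already tuned inputs and inhibition, which an untilted map doesn't exclude either.

Book the small pilot now, and commit the remaining time once it shows adequate resolution.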